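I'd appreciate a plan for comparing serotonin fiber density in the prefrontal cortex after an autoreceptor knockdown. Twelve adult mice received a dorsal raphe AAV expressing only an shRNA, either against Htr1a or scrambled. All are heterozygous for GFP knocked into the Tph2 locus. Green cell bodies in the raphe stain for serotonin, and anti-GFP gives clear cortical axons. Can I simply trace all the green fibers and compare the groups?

Yes, you can. GFP becomes a doubtful guide to axon identity when it comes from an injected Cre-dependent virus. Such vectors enter the raphe's many non-serotonergic neurons and sometimes express without Cre, so each terminal field then needs confirmation with serotonin transporter and serotonin staining.

Your GFP comes from the animal's own Tph2 locus, which encodes the enzyme that starts serotonin synthesis in the brain. Your virus carries no reporter, so it has no GFP to deliver to the wrong cells. Ordinary density analysis is appropriate.

Choose sections at matched prefrontal levels, and stain both groups for GFP in the same batch. Code the slides, then collect confocal stacks from the same layers with fixed settings. Trace every GFP axon and divide total length by the tissue volume sampled. Average the fields within each mouse, and compare groups with the mouse as the experimental unit, reporting the difference and its confidence interval. Verify injection placement and knockdown as you normally would.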